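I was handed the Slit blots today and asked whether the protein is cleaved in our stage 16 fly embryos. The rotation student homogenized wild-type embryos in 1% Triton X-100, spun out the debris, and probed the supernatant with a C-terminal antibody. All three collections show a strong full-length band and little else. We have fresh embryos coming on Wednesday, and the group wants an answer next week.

These blots show only what Triton extracted, so I cannot read cleavage from an absent band. Labs differ for unknown reasons: some see the C-terminal fragment near 80 kDa without collagenase, while others rarely see it until digestion reveals it near 40 kDa. I need to find out what happens here.

I will inspect both regions and reprobe for the roughly 150 kDa N-terminal fragment, which would indicate cleavage by itself.

On Wednesday I will dissociate about 75 embryos in 500 µL of M3 medium with about six loose Dounce strokes, spin at 4,000 × g for five minutes, and save the medium. PBS-washed cells will go into 20 µL of PBS plus 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, beside an enzyme-free sample. After seven minutes at 4,000 × g, I will blot supernatants, lysed pellets and medium, plus a hot SDS extract of Triton-insoluble material.

A digestion-dependent band would fit matrix retention, provided collagenase does not generate it from soluble full-length Slit.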